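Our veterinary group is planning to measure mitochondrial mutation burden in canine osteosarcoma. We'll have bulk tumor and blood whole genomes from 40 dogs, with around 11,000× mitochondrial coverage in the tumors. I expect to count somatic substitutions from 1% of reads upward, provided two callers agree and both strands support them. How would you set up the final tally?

Count above 5% heteroplasmy unless your spectra support going lower. Human tumor genomes called down to 1% can show surplus T>G substitutions, perhaps technical in origin, even with deep coverage, matched normals and your filters. That is reason to check in dogs.

Plot substitution types by strand for calls at 1–5% and above 5%, giving the control region its own panel. If the ranges agree, lower the cutoff and verify key calls in an independent library. If the lower range gains T>G or loses strand bias, or you cannot compare them, tally at 5% and state that cutoff.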